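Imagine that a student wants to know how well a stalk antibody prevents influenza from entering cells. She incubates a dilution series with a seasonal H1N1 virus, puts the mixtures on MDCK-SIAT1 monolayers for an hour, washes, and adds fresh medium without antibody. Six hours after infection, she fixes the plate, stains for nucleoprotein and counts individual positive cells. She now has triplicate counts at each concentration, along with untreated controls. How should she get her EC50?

You might hesitate over that wash. It matters when an assay runs overnight and scores multicellular foci, because those require spread as well as entry. A stalk antibody can do much of its work during spread, and leaving it out of the overlay can then make it look far weaker.

But look at when she fixed the plate and what she counted. Six hours allows essentially one round of infection, and each positive cell reflects entry by the original inoculum. Spread contributes nothing appreciable to her numbers. Her antibody had the chance to bind the virus before entry, which is the event she wants to study.

So she should analyze the data in the ordinary way. She divides each treated count by the mean untreated count, subtracts that fraction from one, and multiplies by 100. She fits those percentages against log antibody concentration and reads off the EC50. She keeps the preincubation in future runs and reports the value as single-cycle entry inhibition. There is nothing here that she needs to repeat.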